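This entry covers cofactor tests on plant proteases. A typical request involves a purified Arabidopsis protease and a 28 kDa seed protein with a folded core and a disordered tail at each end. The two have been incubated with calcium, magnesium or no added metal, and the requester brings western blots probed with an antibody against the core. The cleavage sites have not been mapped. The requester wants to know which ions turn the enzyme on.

Put a single dye at the tip of the tail that is cut most readily, and look for a very small fluorescent product. A cofactor may promote only a short clip, as short blunt DNA does when SPRTN cuts histone H1. The trimmed protein still binds antibody and can migrate with the intact form, so an unchanged blot is inconclusive.

1. Prepare two substrates, each labeled on a cysteine at one extreme end. Comparing them reveals which tail your enzyme prefers.
2. Clear away all unreacted dye, which could mask short peptides.
3. Collect a time course for each ion, alongside no-metal, no-enzyme and inactive-enzyme reactions, to expose background breakdown.
4. Use Tris-Tricine gels, keep the front, and scan before staining, because small peptides easily run off or wash out.
5. Count any product that builds up above the controls as activation. Check that the parent band fades too, as cleavage requires.
6. Normalize parent fluorescence to time zero and fit F(t) = P + (1 − P)exp(−kt), with plateau P. Compare ions by the initial rate, k(1 − P), and list fragment sizes separately, since speed and depth of cutting can differ.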